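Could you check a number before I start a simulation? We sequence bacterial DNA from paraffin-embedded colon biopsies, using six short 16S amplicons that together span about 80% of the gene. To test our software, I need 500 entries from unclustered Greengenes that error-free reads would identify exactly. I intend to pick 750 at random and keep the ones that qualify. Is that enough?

Expect only about 300. Even with six regions, roughly 40% of entries are unique, against about 20% for V4, because one relative differing only outside your reads spoils identification.

That rate rests on one panel and database, so count yours. Amplify all distinct references in silico, trim to the sequenced bases, and group entries matching in every region. Let p be the fraction that amplify and stand alone. For 99% assurance, draw N entries so that Np − 2.33√(Np(1−p)) ≥ 500. At p = 0.39, that means about 1,400.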